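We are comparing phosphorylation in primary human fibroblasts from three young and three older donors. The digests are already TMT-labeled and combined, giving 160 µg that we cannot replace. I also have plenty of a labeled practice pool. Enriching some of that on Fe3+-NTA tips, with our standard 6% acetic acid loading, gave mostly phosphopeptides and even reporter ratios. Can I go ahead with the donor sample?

Hold it back until you know what the practice tip lost. Your result shows purity, and the ratios would stay even if most of every channel had drained away. That is a real risk, because acid conditions suited to unlabeled phosphopeptides can keep TMT-labeled ones from binding.

Prepare 0.5% acetic acid by making 250 µL of glacial acid up to 50 mL with water alone. The pH should be close to 3. Use it to condition a tip and load 160 µg of practice pool, alongside an equal portion in your standard buffer. Wash both with 1% trifluoroacetic acid in 80% acetonitrile and then 0.5% acetic acid. Release the peptides with 200 mM ammonium dihydrogen phosphate and desalt.

Next, dry, desalt and mildly re-enrich each flow-through with its washes. A peptide's recovery is roughly E/(E+F), where E and F are its first-pass and second-pass areas, though this errs high.

Expect mild loading to help by an amount that only your pilot can establish. Once counts and areas confirm it, load the donor pool that way.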